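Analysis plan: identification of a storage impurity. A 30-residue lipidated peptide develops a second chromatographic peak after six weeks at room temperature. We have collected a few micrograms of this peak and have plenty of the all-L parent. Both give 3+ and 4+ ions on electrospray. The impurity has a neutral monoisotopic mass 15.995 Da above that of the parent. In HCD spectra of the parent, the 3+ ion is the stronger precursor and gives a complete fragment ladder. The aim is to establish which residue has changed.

We will fragment the 3+ precursor and locate the change from fragment masses.

A complete ladder would not justify that choice if the impurity were an epimer. A D-residue leaves every fragment mass unchanged, so its position must be inferred from intensity differences against the all-L peptide. Those differences can appear in doubly charged y ions from 4+ while being absent from a well-fragmented 3+ precursor. This impurity, however, is heavier by one oxygen atom. Fragments containing the altered residue will carry that extra mass, so sequence coverage is the right basis for choosing the precursor.

1. Run the parent and the impurity under the same conditions, isolating 3+ with a window narrow enough to separate the two species.

2. Use the collision energy that already gives the complete parent ladder, and collect enough scans to see the weaker fragments clearly.

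3. Match b and y ions within 10 ppm, allowing for both the unmodified mass and an addition of 15.995 Da. The shift in m/z is 15.995 divided by the fragment charge. Include the lipid mass in every fragment that carries it.

4. Find the first shifted member of each series. If b(k − 1) is unshifted and b(k) is shifted, the oxygen is on residue k. For this 30-residue chain, y(30 − k) should then be unshifted and y(31 − k) shifted.

5. Look for shifted and unshifted forms of the same fragment. These may indicate several oxidation sites within the collected peak, or contamination with parent.

6. Report a single residue where flanking fragments bracket it. If a cleavage is missing, report the unresolved interval and use 4+ or an enzymatic digest to fill the gap.

The assignment needs neither a synthetic epimer nor a statistical comparison of intensities, so no material is reserved for those purposes.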